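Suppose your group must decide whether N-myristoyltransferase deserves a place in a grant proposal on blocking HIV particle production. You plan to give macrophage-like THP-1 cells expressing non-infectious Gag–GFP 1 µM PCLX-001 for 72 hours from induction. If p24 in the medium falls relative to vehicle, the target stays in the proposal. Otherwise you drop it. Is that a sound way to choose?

That rule would make you discard a target whose inhibition does just what you want. In these cells, particles become undetectable with the drug, yet p24 in the medium roughly triples. Remember that ELISA counts free antigen along with particles, and the excess is likely Gag that never assembled. So you need to separate the particles before you measure them. Clear the medium, ultracentrifuge it through 20% sucrose, and blot the pellets for Gag. Confirm recovery with treated medium spiked with vehicle supernatant. Then let the treated and vehicle pellets decide what goes in your proposal.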